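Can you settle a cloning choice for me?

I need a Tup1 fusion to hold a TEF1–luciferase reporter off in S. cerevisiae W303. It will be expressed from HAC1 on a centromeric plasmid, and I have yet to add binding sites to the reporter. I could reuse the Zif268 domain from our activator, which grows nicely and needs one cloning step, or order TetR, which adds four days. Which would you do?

The two options differ in how long a sequence they recognise. The shorter the sequence, the more often it occurs by luck, and a cell that shrugs off accidental activation may not survive accidental silencing of something essential.

Zif268 needs nine bases, which means dozens of likely genomic matches, whereas the tet operator has 19. Stray Tup1 at those matches is the probable reason why Zif268–Tup1 gives nothing pickable after a week, even with expression as moderate as yours. Saving four days would cost you more than seven.

Order TetR. A healthy Zif268 activator doesn't predict a healthy repressor, while TetR–Tup1 represses strongly and forms colonies in the normal two or three days. Put TetR first, then a linker with an SV40 nuclear localisation signal, then Tup1. Keep your HAC1 plasmid, insert four tet operators into TEF1, and take that modified reporter alone as your baseline.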